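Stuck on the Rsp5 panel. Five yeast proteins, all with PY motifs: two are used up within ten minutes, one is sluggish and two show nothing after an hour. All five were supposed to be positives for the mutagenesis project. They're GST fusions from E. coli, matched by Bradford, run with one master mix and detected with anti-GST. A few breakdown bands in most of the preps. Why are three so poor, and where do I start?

Most likely these are real differences between the substrates as you've made them. A PY motif only helps if it is exposed and Rsp5 can reach a lysine from it, and GST fusions can be soluble yet misfolded. Bradford also counts fragments and free GST, so your inputs of intact protein may be quite unequal.

Start by spinning the preps and matching full-length bands on a Coomassie gel. Repeat at 0, 2, 10 and 60 minutes with a no-ATP control, following loss of that band, since faint smears are easy to miss. Alongside, test binding to Rsp5, using a version without GST, and mix each poor prep with a good substrate. If the good one slows, suspect carryover or competing PY fragments and clean up by gel filtration.

A protein that doesn't bind probably has a buried motif or is misfolded, so express it at 16 to 18 °C, try MBP, or use a fragment containing the motif and nearby lysines. If it binds but isn't modified, try three to five times more Rsp5, then remove or move the GST, adding another tag for detection. If your mix uses His6-ubiquitin, compare it with untagged on the poor substrates and a good one before recloning. That tag can hinder one substrate and spare another, though whether it does with Rsp5 is uncertain.

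Meanwhile, begin mutagenesis on the two fast ones, using shorter time points. The sluggish one is usable too if a PY mutation abolishes its modification.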